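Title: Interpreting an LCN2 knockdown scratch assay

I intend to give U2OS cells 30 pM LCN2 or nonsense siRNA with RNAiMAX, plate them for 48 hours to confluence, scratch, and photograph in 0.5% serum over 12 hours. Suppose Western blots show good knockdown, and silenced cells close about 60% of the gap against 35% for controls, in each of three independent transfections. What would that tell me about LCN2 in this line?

Let's start with what fills a gap: cells either move into it or divide. We have 60% closure against 35%, so the silenced cells cover about 1.7 times as much ground. Could division do that? U2OS cells double roughly once a day in full serum, and ours are confluent, in 0.5% serum, and watched for only 12 hours. We'd need a large difference in growth under conditions that restrain it, so division should contribute little. A denser starting monolayer could also push in faster, but both groups are confluent, and we can check density and initial gap width in the time-zero photographs.

Next we ask whether the siRNA is acting through LCN2. The blot shows that we hit the target, but three transfections of one sequence would also reproduce any off-target effect. For that to explain our result, the siRNA would have to repress another transcript enough to speed closure substantially. Such seed-mediated repression depends strongly on dose, and 30 pM is hundreds of times below the usual 10 nM or so. That makes it the less likely explanation, though we can't exclude it. We might wonder whether so little siRNA works at all, but the Western has answered that, and the nonsense control accounts for the lipid.

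So we'd read this as evidence that endogenous LCN2 restrains U2OS migration under these conditions, since lowering it speeds closure by about 25 percentage points over 12 hours. LCN2 promotes migration in some other cancer cells, but its effects depend on context, so that is no reason to distrust our result. We haven't yet learned the mechanism, or anything about invasion or metastasis. A second, non-overlapping siRNA or a rescue with siRNA-resistant LCN2 would firm up the attribution, and adding back recombinant protein would test whether it acts from outside the cell.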